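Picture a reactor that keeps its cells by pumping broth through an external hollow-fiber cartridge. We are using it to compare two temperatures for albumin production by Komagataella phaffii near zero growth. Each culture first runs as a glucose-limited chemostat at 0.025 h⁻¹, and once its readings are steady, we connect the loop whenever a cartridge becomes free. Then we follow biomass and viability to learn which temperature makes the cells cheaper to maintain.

That wait for a cartridge is a second treatment. Steady readings don't guarantee that cells will adapt alike when glucose gets scarcer. In this yeast, roughly another week of slow chemostat growth can nearly double later maintenance and reduce viability and biomass yield, although few generations pass. So book the cartridge first, and time inoculation so that every culture switches, at steady state, after about seven volume changes, here 280 hours. Analyze late runs separately. The evidence is too narrow to give a safe cutoff, so find your own window by replicating different durations.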